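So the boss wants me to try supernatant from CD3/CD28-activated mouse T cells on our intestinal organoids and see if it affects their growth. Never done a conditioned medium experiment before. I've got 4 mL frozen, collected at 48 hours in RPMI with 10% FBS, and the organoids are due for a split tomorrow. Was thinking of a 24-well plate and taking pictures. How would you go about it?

I'd run a dilution series with matched medium controls, since RPMI and serum can affect organoids themselves.

- Plate about 100 fragments per dome tomorrow in your usual medium and treat the next day. The supernatant probably contains IFNγ, which can kill freshly broken fragments at doses they tolerate once recovered.
- Use 5, 10 and 25% supernatant, matching RPMI/FBS controls, and untreated wells. Triplicates fill 21 wells at 500 µL each. Keep final growth factor concentrations equal.
- Thaw, spin and aliquot the supernatant. Each feed takes 600 µL, so you can comfortably refeed after 48 hours.
- Photograph the same fields daily for four days, scoring area, buds and survival per well.

Ask whether the T cells had added IL-2 or soluble antibodies, and match those in your controls. If growth drops, repeat with another batch, adding unstimulated supernatant and IFNγ or TNF neutralization to find the cause.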